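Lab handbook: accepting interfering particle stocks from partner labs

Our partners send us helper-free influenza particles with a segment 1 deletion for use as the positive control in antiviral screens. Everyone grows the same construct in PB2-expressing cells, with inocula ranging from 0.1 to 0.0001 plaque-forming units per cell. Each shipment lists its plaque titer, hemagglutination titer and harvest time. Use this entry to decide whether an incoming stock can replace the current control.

The listed titers come from particles grown in cells that provide PB2, where the interfering segment is unnecessary. Particles without it count too, and they probably build up at very low inocula because co-infection seldom restores it. A normal titer can thus accompany over tenfold weaker suppression.

1. Confirm that harvest was at the plaque titer peak, because activity declines afterward.
2. Quantify the deletion junction and segments 5 and 8 by replicate RT-qPCR, since single readings are noisy.
3. Divide junction copies by the mean of the two references. If these agree, a ratio below the current control's suggests segment loss.
4. Screen every segment by RT-PCR for new deletions. A clean gel cannot exclude missing segments.
5. Compare interference with the control in non-complementing cells, challenging at multiplicity 0.01, because heavy challenges mask differences. Read plaques on non-complementing cells, as hemagglutination includes defective progeny.
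6. Accept on interference, with RNA and titer as support, since RNA-rich stocks can also underperform.

The supporting evidence covers only one system, so keep these results to check the pattern in ours.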